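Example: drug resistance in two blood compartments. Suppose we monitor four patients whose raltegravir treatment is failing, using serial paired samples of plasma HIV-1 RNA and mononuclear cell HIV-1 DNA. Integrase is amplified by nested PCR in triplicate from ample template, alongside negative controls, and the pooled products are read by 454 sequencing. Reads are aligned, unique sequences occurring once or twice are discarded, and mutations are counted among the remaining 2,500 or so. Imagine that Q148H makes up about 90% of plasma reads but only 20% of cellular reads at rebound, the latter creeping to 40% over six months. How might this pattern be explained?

I first think about what each sample represents. Plasma virus turns over rapidly and reflects current replication under raltegravir. Cellular DNA includes proviruses accumulated over years, many defective or in long-lived cells.

If that reading were wrong despite clean negative controls, where would I look? Those controls cannot reveal a template bottleneck or biased amplification. But ample template and pooled triplicates make a chance distortion from 90% to 20% unlikely, especially across serial samples, and primer bias would need to favour wild type strongly in just one compartment.

I also wonder about discarding rare sequences, which could preferentially remove diverse archived variants. That would tend to inflate the share of a recently expanded mutant in cellular DNA, narrowing the gap. Recounting unfiltered reads would check this, but I doubt filtering created the pattern.

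I would explain it as rapid selection of Q148H in replicating virus, against a slowly changing cellular archive of mostly pre-treatment, susceptible sequences. The rise to 40% reflects continued infection by resistant virus, including some unintegrated DNA, and gradual loss of older infected cells. Plasma is the better guide to current resistance, while cellular DNA lags and underestimates it.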